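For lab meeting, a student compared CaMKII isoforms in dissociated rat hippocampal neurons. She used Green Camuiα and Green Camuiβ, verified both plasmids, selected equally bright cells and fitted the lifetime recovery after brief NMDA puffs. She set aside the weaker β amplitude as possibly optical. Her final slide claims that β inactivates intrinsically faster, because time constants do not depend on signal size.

A time constant is independent of scale, but it does depend on the state of the protein. CaMKII outlasts a calcium pulse because subunits within the holoenzyme phosphorylate each other. Although the two tags leave Camuiα intact, Camuiβ appears to form many smaller species, which should turn off sooner. Her decay therefore deserves as much caution as her amplitude. I recommend the following work.

1. The essential experiment is to determine oligomeric state. Grow HEK293 cells for two days after separately transfecting each sensor and an isoform-matched, single-tag reference. Lyse by sonication in buffered saline, clear by ultracentrifugation, and separate on a Superose 6 size-exclusion column with GFP detection (excitation 475 nm, emission 507 nm). Quantify how much signal travels with the reference and how much lags. Lagging protein that is full length on a denaturing gel indicates incomplete assembly.

2. Fluorescence correlation spectroscopy gives a second opinion on the lysates. Measure the focal radii with beads, w laterally and z axially, and fit G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)]. Convert diffusion time T using D = w²/(8T) for two-photon excitation. Anticipate around 10 µm²/s for holoenzymes and 60 for a truncated monomer control, judging by controls run alongside. One coefficient can mask several species. Raising the proportion of coexpressed untagged subunits tests whether the sensor joins them.

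3. Mutants show what the signal means. The NMDA response should vanish without calmodulin binding and shorten without the autophosphorylation site. A lack of shortening suggests there was little sustained activity to lose.

4. An abnormal construct needs different linkers, repositioned tags or untagged partners, followed by renewed sizing and imaging. If restoring assembly erases the difference, it was probably artefactual. If it persists, isoform biology becomes more credible, though amplitudes still need calibrating.

The defect is known from cell-line lysate, and her neurons' own subunits could soften it. The slide should read, "The β sensor recovers faster, possibly because of incomplete assembly."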